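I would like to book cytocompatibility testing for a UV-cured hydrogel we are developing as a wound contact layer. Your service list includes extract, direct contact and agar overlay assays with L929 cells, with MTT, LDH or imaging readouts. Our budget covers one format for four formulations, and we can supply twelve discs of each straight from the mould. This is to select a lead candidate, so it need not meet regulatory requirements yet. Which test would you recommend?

I would recommend the extract assay with an MTT readout. The main risk with a UV-cured gel is leaching of residual monomer and photoinitiator, and an extract dilution series gives you a quantitative ranking even when several formulations look alike at full strength.

Because discs straight from the mould may mostly reflect cure residues, please tell us whether the finished dressing will be washed. If so, we should test six discs per formulation as supplied and six after your intended wash, budget permitting, or otherwise washed only. If not, test them as supplied.

I would use three independent extracts per condition, prepared for 24 hours at 37 °C in serum-containing medium after allowing for the liquid the gel absorbs. L929 cells would receive 100, 50, 25 and 12.5% extract for 24 hours, alongside positive, negative and cell-free controls. The usual ISO 10993-5 benchmark is at least 70% viability with undiluted extract.

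Direct contact is a useful follow-up for your lead, but discs can damage cells mechanically and blur a ranking. Agar overlay suits a simple pass or fail screen.

When booking, please send the disc dimensions, approximate swelling ratio, photoinitiator and intended sterilisation method. Cure all four formulations on the same day and ship them sealed and protected from light.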